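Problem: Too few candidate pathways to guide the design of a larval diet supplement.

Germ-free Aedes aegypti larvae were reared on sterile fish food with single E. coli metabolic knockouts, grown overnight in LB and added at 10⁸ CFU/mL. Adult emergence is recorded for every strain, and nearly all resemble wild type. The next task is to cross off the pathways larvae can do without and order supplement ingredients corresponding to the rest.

The starting density of 10⁸ CFU/mL makes it unsafe to cross anything off. Larvae digest bacteria, and so many LB-grown cells probably supply nutrients that a mutant could not provide from fish food. Even a substantial defect can vanish completely.

Remedy: Rescreen the whole panel before ordering ingredients, since retesting only the hits cannot recover hidden ones.

1. Pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL beside axenic controls. Take the lowest reliable dose, by default 10³.
2. Inoculate washed cells at that dose, verify it by plating, and keep rations identical. Retain 10⁸ as a rescue comparison.
3. Count CFU in water over time and in washed larvae, including fourth instars.
4. Shortlist strains giving fewer adults despite normal counts, and confirm them by complementation. Retest impaired strains with low counts at intermediate doses.

This requires bacteria that multiply in the rearing water. Evidence for masking is narrow and its mechanism is unproven, so compare both doses in your own panel.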